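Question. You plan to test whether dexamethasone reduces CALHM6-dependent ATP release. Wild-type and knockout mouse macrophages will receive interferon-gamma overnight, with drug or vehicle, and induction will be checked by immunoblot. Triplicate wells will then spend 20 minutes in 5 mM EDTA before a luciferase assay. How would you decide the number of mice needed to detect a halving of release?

Model answer. A power calculation presupposes a signal to halve. This plan infers one from the amount of protein, although the protein has to reach a particular membrane to act. Synthesis and transport are separate steps, so an abundant component can contribute almost nothing. For example, the nuclease MAD7 edits poorly in the yeast Komagataella with a nuclear address tag that serves Cas9 well. Another tag usually helps greatly, possibly by improving entry to the nucleus.

Here the required location is the cell surface, and CALHM6 probably remains internal until recruited. Drug and vehicle would both give a genotype difference near zero, concealing any inhibition however many mice were used.

The assay must therefore change first. Short chelation releases ATP through CALHM1, but not detectably through even strongly induced CALHM6. I would omit the interferon and stimulate cells in normal calcium-containing medium with 50 µg/ml poly(I:C) and 100 ng/ml LPS for three hours, with 1 mM ARL 67156 throughout to limit ATP degradation. Each group needs unstimulated wells containing ARL 67156. I would pilot this, then calculate mouse numbers from half the baseline-corrected genotype difference and the variation between animals.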